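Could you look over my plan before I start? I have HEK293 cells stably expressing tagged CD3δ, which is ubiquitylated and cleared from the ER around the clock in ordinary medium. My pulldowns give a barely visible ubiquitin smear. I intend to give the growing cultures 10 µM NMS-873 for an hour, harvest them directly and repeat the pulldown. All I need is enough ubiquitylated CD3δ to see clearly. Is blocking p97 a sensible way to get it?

Yes, go ahead with the hour of inhibitor. That schedule becomes a concern when it precedes a stimulus, such as UV, that calls for a sudden wave of new ubiquitylation. Blocking p97 or the proteasome beforehand can weaken the wave, apparently by exhausting available ubiquitin. Reports on that effect conflict, so test for it if you ever add an acute trigger.

Your CD3δ is being modified continuously, and you harvest without stimulating. Conjugates are already forming when the drug arrives, so preventing their extraction should enrich them.

Treat matched dishes with NMS-873 or the same volume of DMSO, and include cells without the tag to assess background. Lyse under denaturing conditions with a deubiquitylase inhibitor such as N-ethylmaleimide, dilute the denaturant, and immunoprecipitate. Probe for ubiquitin and the tag. Express the smear relative to the CD3δ recovered, because the protein itself may accumulate, and compare that value with DMSO. You can read an increase in the usual way, as ubiquitylated substrate awaiting removal.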